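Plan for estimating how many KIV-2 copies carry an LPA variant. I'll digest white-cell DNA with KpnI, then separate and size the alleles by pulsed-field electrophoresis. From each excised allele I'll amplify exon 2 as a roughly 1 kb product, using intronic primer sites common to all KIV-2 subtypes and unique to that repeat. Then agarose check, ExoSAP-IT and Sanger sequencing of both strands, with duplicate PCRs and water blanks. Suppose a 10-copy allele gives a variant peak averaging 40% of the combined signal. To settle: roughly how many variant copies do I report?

My starting arithmetic is 40% of ten copies, which is four, provided the trace represents only those ten repeats in equal measure.

I first wonder about neighbouring kringle domains, whose exons are very similar and can lie on the same KpnI fragment. If they amplified, they could dilute the peak or contribute a false variant. But these intronic primer sites are unique to KIV-2 and shared by all its subtypes, so neighbours should be excluded and the repeats evenly represented. Even one fully amplified extra domain would only turn four in ten into four in eleven, or 36%, and it could not produce a 40% peak alone.

I also consider unequal Sanger peak heights. To make three or five copies read as 40%, the relative signal would need a bias of about 1.5-fold. That can happen in one sequence context, but averaging both strands usually reduces it, leaving an error that I would roughly put at several percentage points.

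I would report about four variant copies out of ten on that allele, with an uncertainty of roughly one copy either way.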